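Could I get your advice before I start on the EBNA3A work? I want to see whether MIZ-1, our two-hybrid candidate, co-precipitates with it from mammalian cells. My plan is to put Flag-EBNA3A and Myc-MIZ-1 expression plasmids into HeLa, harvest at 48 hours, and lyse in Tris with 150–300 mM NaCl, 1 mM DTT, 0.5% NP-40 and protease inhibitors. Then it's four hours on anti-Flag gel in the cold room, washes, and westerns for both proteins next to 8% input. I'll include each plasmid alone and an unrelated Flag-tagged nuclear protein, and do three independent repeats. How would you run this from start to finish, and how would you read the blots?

Let's follow the two proteins from the dish to the blot. We transfect with total DNA equalised using empty vector, including Myc-MIZ-1 alongside the unrelated Flag protein. Both partners are made in excess, so could we be forcing an association? High concentrations can favour weak binding, but our question is whether they co-precipitate from mammalian cells, and the controls address general stickiness. Overexpression limits what we can say about infected B cells without undermining this test.

At 48 hours we wash in cold PBS and lyse on ice for about 30 minutes. Here nuclear protein could be left in the pellet. Extracting at 300 mM NaCl should release a useful fraction, and blotting the pellet once will tell us. We spin, dilute to about 150 mM, clear again, save the 8% input and rotate equal amounts with anti-Flag gel for four hours.

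Released DNA could also bridge the proteins. The two-hybrid result makes that a less likely sole explanation, and a parallel sample treated with nuclease and magnesium checks it. We keep the unbound fraction, wash four or five times in cold lysis buffer, and elute with Flag peptide or SDS buffer. On a roughly 8% gel, we expect EBNA3A near 140 kDa and MIZ-1 near 100 kDa, both clear of the antibody chains.

We read the inputs first, looking for comparable MIZ-1, then confirm that both Flag baits were captured. A positive result is a Myc band with Flag-EBNA3A that is absent or much weaker with MIZ-1 alone and the unrelated bait, in all three repeats. A band matching the input means roughly 8% recovery if we loaded the whole eluate, and much less can still be convincing. Equal bands in the controls mean background, while no band leaves a labile interaction possible. We can run this as planned, and a positive shows specific association in HeLa extracts, with direct binding and endogenous association left for follow-up.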